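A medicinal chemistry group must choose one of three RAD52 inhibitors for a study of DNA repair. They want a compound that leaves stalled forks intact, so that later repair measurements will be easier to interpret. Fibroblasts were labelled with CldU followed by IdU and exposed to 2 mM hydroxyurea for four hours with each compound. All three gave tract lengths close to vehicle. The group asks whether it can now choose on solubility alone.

One labelled strand is sufficient to make a stretch of fibre visible. A reversed fork's arm pairs two nascent strands. Suppose each begins with labelled length L, and they lose lengths a and b from the arm's tip. The stained length is then L − min(a, b). If b is zero, it remains L however large a becomes, so any of these compounds could be permitting degradation.

S1 nuclease removes the unpaired overhang, ideally leaving L − max(a, b). Choosing a compound therefore requires digested fibres.

1. Repeat the arrest with vehicle and each compound, with and without 50 µM mirin to inhibit MRE11. Add unstalled controls and duplicate every condition.
2. Permeabilise the attached cells for 5–10 minutes in 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse in PBS, followed by S1 buffer containing 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
4. Treat one duplicate with 20 U/mL S1 and the other with buffer for 30 minutes at 37°C.
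5. Rinse in S1 buffer and then PBS with 0.1% BSA. Scrape, pellet, lyse and spread.
6. Measure IdU in dual-labelled fibres against vehicle processed identically.

Count it against a compound if shortening emerges only with S1 and mirin prevents it. Since daughter-strand gaps are also cleaved, identify the exposed strand by non-denaturing IdU immunofluorescence. Label nascent DNA for 20 minutes, or parental DNA for 24 hours with a two-hour chase. Degradation predicts extra nascent signal that mirin suppresses. Use neutral comets to pick a time before double-strand breaks, whose resection also exposes nascent DNA.

Fibre evidence for this effect is sparse, so replicate each comparison. Let solubility decide only among compounds that pass, and allow that none may.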